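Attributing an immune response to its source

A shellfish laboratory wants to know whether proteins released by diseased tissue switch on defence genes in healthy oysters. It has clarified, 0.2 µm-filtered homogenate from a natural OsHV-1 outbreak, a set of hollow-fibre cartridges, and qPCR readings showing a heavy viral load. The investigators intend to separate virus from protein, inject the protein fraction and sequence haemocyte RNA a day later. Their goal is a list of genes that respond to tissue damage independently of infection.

The gene list is meaningful only if the protein fraction does not infect the recipients. Establish this before sequencing, because animals sampled after one day may look healthy while an infection develops.

A 750 kDa cartridge is tempting, as it should pass proteins freely and its nominal pores are smaller than the virion. In practice, about 5% of the virus may get through, possibly because pore sizes vary. This is a reduction of only 1.3 logs. Millions of genomes per injection become hundreds of thousands, which can be about equally lethal to susceptible oysters. The supposed damage response would then include a response to replicating virus.

Begin instead with 500 kDa, and qualify the fraction as follows.

1. Calibrate unfamiliar equipment by sending about 10 ml through successive cutoffs of 750, 500 and 300 kDa. Reduce the volume tenfold each time, using the permeate to feed the next stage.
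2. Make each fraction up to the initial volume with virus-free seawater.
3. Measure genomes by qPCR. Calculate log reduction = log10(feed concentration/permeate concentration) and, more importantly, dose per animal = concentration × injection volume.
4. Count SYBR Gold-stained particles on 0.02 µm filters by epifluorescence. Rough agreement with genome numbers weighs against free DNA, but is inconclusive because phages stain as well.
5. Follow survival in separate groups of susceptible oysters receiving each fraction, the feed or seawater. Presume that qPCR-positive permeate is infectious until this assay indicates otherwise.
6. Use the largest cutoff whose permeate causes no excess deaths. Where infectivity remains, filter again or choose a tighter membrane, accepting a probable loss of protein.

The 500 kDa recommendation rests on sparse evidence and may not transfer between manufacturers or to homogenate filtered in one step. Test the actual batch destined for the expression experiment, and remember when interpreting the genes that survival does not exclude residual virus.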